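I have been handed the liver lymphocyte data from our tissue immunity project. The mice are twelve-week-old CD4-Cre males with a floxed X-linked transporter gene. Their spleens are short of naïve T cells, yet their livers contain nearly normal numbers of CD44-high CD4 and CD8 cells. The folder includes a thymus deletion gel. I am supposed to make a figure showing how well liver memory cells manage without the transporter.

Plotting these totals as mutants could hide a severe loss. Rare cells missed by Cre may have expanded in these lymphopenic animals and populated the liver, even by twelve weeks. The thymus gel samples cells before that competition plays out.

I therefore need DNA from the liver populations themselves, with spleen alongside. I will sort CD4 and CD8 cells into naïve, CD44+CD62L+ and CD44+CD62L− fractions wherever numbers allow, then amplify the floxed and deleted alleles.

If both products appear, I will run qPCR for the floxed exon, using an unaffected locus as reference and Cre-negative floxed males as calibrator. These males have one copy, so r = 2^(−ΔΔCt) directly gives the undeleted cell fraction. My figure should show each count multiplied by (1 − r).

Nobody knows how often such outgrowth occurs across genes, so I will let the genotypes decide the caption. If the liver cells retain the transporter gene, I will write that mutants were lost and undeleted cells compensated, making no claim about mutant memory.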